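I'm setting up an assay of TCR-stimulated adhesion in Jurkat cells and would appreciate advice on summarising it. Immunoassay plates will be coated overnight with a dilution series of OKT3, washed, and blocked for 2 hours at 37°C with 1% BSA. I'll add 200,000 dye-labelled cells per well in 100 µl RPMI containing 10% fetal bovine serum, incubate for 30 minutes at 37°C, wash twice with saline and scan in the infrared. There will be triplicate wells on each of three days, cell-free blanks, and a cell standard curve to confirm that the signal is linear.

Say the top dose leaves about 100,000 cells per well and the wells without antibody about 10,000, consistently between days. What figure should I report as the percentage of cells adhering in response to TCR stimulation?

Report about 45% of input cells. That is the 100,000 retained at the top dose, minus the 10,000 retained without antibody, divided by the 200,000 added. Give the underlying values alongside it, namely 50% adhesion with OKT3 and 5% without.

The serum does contain fibronectin and vitronectin, and Jurkat cells have integrins that can bind fibronectin, so it is reasonable to ask whether these contribute. To inflate your figure, they would have to cause extra attachment in the OKT3 wells independently of the receptor. But every well receives the same serum, the plastic has already been blocked with BSA, and the incubation lasts only 30 minutes. Your wells without antibody show that serum-mediated sticking and all other background together retain just 5% of the cells, and you have subtracted that. If TCR signalling activates integrins and they then grip a little adsorbed serum protein, that attachment still depends on TCR stimulation and belongs in the result. The serum therefore gives you no reason to adjust the number.

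For the summary, subtract the cell-free blank, convert signal to cell number using that day's standard curve, and average the triplicates. Calculate the net percentage separately for each day, then report the mean and standard deviation of those three values. Your sample size is three independent experiments, with the wells serving as technical replicates. Plot the whole dilution series as well, so that readers can see whether the top dose has reached a plateau.

A suitable sentence would be: "Plate-bound OKT3 at the highest coating concentration increased adhesion from 5% to 50% of input cells after 30 minutes, a net increase of 45 percentage points."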